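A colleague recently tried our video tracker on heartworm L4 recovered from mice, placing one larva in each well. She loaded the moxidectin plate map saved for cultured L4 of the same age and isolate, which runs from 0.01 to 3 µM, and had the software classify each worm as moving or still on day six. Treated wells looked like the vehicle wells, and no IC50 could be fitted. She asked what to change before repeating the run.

Most people would first adjust the movement threshold or make fresh drug. Neither will help if the larvae really are moving, which a look at the videos can settle. The likelier fault is the plate map. It was built for cultured larvae, which stay active despite stunted development and can be over a hundred times more sensitive to moxidectin. Host-reared larvae may need tens of micromolar, whether a camera or a person scores them.

She should rebuild the map to reach 300–1,000 times the cultured IC50, within solubility. Doses of 0.3, 3, 10, 30, 60 and 100 µM would serve, with vehicle matched to the highest solvent content. She should check beforehand for precipitate in complete medium, since it lowers exposure and can confuse imaging.

Cultured larvae on the same run will verify the stock and tracker and show the size of the gap, which is still only loosely known. For now, her result is "IC50 above 3 µM", and it is no evidence of resistance.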